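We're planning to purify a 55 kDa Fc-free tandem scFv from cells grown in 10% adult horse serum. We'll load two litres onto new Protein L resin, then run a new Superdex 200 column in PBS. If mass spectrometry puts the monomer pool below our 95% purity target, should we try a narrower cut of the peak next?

Residue from earlier runs is the usual suspect, but your columns are new. Consider instead that cutting by size enriches everything of that size. People isolating self-cutting DNA from gels can keep recovering intact strands, because folding makes them migrate with the cut product. A horse protein centred under your peak would likewise survive a narrower cut, while you threw product away.

For horse serum this is only a suspicion. With bovine plasma, however, Protein L delivers things that the charts don't predict: IgG, albumin–product complexes and a 50 kDa kappa species that coelutes with monomer.

Search your spectra against horse proteins, and assay the eluate for IgG. If it is present, pass the eluate over Protein G at pH 7.2 before sizing. Keep the flow-through, where your Fc-free product should be. Kappa chains may stay with it, so choose fractions using silver-stained gels, avoiding a 50 kDa band that drops to 25 on reduction.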